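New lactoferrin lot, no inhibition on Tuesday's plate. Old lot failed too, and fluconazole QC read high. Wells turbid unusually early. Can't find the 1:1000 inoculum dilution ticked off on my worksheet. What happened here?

Most likely the 1:1000 dilution was skipped. A thousandfold excess of yeast would explain the early turbidity, the high fluconazole MIC and both lots failing together. The run is invalid and says nothing about the new lot.

The possibilities, in order, are these.

1. The inoculum was too heavy. If Tuesday's working suspension survives, look at it, since a correct dilution starts out clear, although later growth can mislead. A purity plate with unusually heavy growth or an unused tube of diluent is better evidence.

2. The culture or medium was contaminated. Bacteria would also grow early and ignore fluconazole. Check the sterility wells, then Gram stain and streak a turbid well. Cloudy blanks call for fresh medium, and mixed growth calls for a fresh culture too.

3. The strain or medium was wrong. This is less likely, but check the labels, since rich broth can speed growth and mask inhibition.

Repeat from a fresh 24 hour culture. For the CLSI method, adjust to 0.5 McFarland, dilute 1:50 and then 1:20 in MOPS-buffered RPMI at pH 7.0, and add 100 µl to 100 µl of double-strength drug. Run both lots side by side with fluconazole, growth and sterility controls, and read after 24 hours at 35 °C.

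Spread 100 µl from a spare, freshly inoculated drug-free well on Sabouraud agar, which should give about 50 to 250 colonies. To confirm the explanation, add fluconazole and old-lot rows with undiluted suspension and see whether they reproduce Tuesday's result.

If QC is back in range and the old lot works, the new lot can be judged fairly. Should it alone fail, check its stock preparation and iron saturation before contacting the supplier. If QC stays high despite a correct count, replace the medium and fluconazole stock and revive the strain from the freezer.

In future, move the McFarland tube off the rack as soon as it has been diluted, so it cannot be used by mistake.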